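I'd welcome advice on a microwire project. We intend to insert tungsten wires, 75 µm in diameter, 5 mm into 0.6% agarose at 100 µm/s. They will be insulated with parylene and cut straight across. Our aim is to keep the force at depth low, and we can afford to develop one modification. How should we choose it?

The quantity you want to reduce has more than one source. Anything driven through a soft solid meets resistance in front, where material must give way, and along its sides, where material rubs. Both can grow with distance, so a rising curve doesn't tell you which to attack.

Your wire has a flat face and a long buried shaft. You could spend the budget on a slippery coating when the load is mostly at the tip, or on sharpening when it is mostly drag.

With polyimide over 1.5 mm, blunt tips can produce conical cracks and compress the gel, giving slopes tens of times those of sharp tips cutting straight. Evidence that blunt tungsten does likewise is preliminary. Lubrication, meanwhile, can cut a silicon probe's peak force roughly eightfold, and friction may count for more at your depth. Experience varies across labs, so test your own wires.

Compare bare and temporarily lubricated wires over the whole 5 mm, recording entry and withdrawal. Film both with DiI at 2 mg/mL in ethanol, since lubricant might itself alter the cracking. If force drops while the cracks look the same, pursue a coating. If cones and a steep rise persist with little withdrawal force, try sharpening. Confirm the benefit in tissue before committing, because these modes haven't been directly confirmed in living brain.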